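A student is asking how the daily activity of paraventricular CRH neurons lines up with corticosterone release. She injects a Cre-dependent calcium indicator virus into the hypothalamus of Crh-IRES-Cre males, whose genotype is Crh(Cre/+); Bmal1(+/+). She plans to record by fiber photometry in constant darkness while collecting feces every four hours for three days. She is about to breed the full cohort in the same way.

**When is one copy of this Cre driver inadequate?**

The trouble arises when the aim is to delete floxed Bmal1. A single copy can leave BMAL1 in paraventricular CRH neurons, so an intact corticosterone rhythm falsely suggests that their clock is unnecessary. Such experiments call for Crh(Cre/Cre) knockouts and homozygous Cre-only controls. Reports are few and mixed, so anyone attempting that deletion should check it by staining.

**Does that concern apply to her cohort?**

It does not, because her mice are Bmal1(+/+) and nothing is being knocked out. Cre only has to switch on the indicator in enough neurons to give a signal. An unlabeled cell merely goes unrecorded, and she wants the clock working in all of them.

**How should she proceed?**

She should keep Cre heterozygous, as is usual, by crossing carriers to wild-type mice. After habituation and a day of darkness, she can record as planned and compare the calcium and corticosterone peaks within each animal, allowing for the delay before hormone reaches the feces. Routine histology should confirm indicator expression and fiber placement.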